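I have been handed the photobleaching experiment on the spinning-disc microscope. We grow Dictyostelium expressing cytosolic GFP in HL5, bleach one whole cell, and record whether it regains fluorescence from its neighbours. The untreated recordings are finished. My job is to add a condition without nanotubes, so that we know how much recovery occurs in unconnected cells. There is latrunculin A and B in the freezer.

I need the connections gone, and losing F-actin does not guarantee that. These amoebae form tubes in 5 µM latrunculin A, and 10 µM latrunculin B multiplies them about 25-fold, perhaps because microtubules hold them up. My baseline could end up better connected than my sample.

I will order cytochalasin D, apply it at 50 µM for 20–60 minutes, and leave it in while recording. It should clear tubes even alongside latrunculin B. Since the evidence is slim, I will first image that combination live beside latrunculin B alone.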